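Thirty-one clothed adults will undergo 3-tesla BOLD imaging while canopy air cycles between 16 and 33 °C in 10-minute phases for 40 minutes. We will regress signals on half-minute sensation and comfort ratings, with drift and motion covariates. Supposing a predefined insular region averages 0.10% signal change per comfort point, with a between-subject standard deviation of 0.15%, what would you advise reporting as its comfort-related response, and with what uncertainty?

BOLD imaging detects changes in deoxyhaemoglobin, which follow neural activity through local blood flow. Regression gives each participant a slope of signal against comfort, adjusted for sensation, drift and motion. Those 31 slopes are the independent observations for group inference.

Blood flow also responds to arterial carbon dioxide, so heat-induced hyperventilation could in principle imitate a neural response. However, that response generally requires core temperature to rise by roughly a degree. Ten minutes of air at no more than 33 °C, alternating with cool phases, will mainly change skin temperature in resting, clothed adults. Smaller breathing fluctuations occur in any scan, but to bias this slope they would have to follow comfort consistently across people after adjustment for thermal sensation. Thermal hyperventilation is therefore an unlikely explanation and gives no reason to alter the estimate.

The standard error is 0.15/√31, or 0.027% per point. With 30 degrees of freedom, the 95% margin is 2.04 times that, or 0.055%.

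I would report a comfort-related insular BOLD response of 0.10% signal change per comfort point, with a 95% confidence interval of 0.045% to 0.155%, t(30) = 3.7 and two-sided p of about 0.001. Because the region was predefined, this single test needs no whole-brain correction. Give the between-subject standard deviation of 0.15% as well, since individuals vary considerably around the positive mean, and state the range and direction of the comfort scale.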